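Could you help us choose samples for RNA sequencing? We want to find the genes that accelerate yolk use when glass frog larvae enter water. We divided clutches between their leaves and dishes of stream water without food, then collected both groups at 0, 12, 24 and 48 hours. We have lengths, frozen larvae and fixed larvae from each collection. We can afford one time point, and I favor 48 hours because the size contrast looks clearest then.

Let the fixed larvae decide. By 48 hours, unfed swimmers can have debris-filled guts and feces while their siblings remain full of yolk, so your candidate genes might reflect feeding.

Inspect both groups from below under a dissecting microscope, opening any opaque bellies, and record yolk, foreign material and feces separately. Sequence a time when yolk stores differ but nothing foreign has appeared. If none qualifies, describe the results as responses to water that may include feeding. The evidence for this risk comes from another frog, so yours may prove clear.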